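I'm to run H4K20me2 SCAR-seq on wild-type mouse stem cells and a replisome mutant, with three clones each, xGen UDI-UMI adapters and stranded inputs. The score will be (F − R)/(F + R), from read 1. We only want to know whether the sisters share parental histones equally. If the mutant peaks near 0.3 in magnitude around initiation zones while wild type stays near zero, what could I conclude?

This score has a sign, and a sign misleads whenever the two categories behind it are exchanged. These adapters reportedly yield the nascent strand's complement, so naming the favoured strand would take (R − F)/(R + F) and a control of known bias.

But I'm not being asked to name it. Multiplying by −1 leaves zero at zero and a magnitude of 0.3 at 0.3, so even an inverted score answers our question. I'll keep the planned formula and, if the clones agree, conclude that the mutant's sisters carry unequal shares of parental histones.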